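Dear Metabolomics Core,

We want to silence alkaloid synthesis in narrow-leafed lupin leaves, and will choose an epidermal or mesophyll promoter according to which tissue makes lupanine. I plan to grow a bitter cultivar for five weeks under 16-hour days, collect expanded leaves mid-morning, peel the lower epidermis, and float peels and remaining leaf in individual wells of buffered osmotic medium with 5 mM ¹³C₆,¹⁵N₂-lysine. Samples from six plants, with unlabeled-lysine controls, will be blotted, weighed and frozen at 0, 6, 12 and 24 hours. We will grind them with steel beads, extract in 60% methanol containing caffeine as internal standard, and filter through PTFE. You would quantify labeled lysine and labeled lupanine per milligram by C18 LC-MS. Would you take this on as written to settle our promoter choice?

Your promoter choice depends on assigning labeled lupanine to the right cells, so I am considering how clean measurements could still point to the wrong tissue. The chemistry looks suitable. Isotope labeling separates new synthesis from stored alkaloid, and aqueous methanol should extract lupanine well. Lysine retains poorly on C18, but should serve as a rough uptake check. Separate wells also prevent exchange between the fractions after peeling.

What troubles me is what each fraction contains. Removing the lower epidermis leaves mesophyll, veins and the entire upper epidermis. If only epidermal cells make lupanine, both fractions could therefore produce it, and you might credit the mesophyll with synthesis it never performed. Neither unlabeled controls nor time-zero samples would expose that mistake.

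Would expressing the results per milligram rescue the comparison? It might if the peels stayed healthy, because strong enrichment there would favor the epidermis. However, peeling tears cells, and the survivors spend up to a day without photosynthetic support from the mesophyll. Meanwhile, the upper epidermis remains intact and receives lysine through the stripped surface. The remainder could then match or exceed the peel even with wholly epidermal synthesis. Labeled lysine in the peels would not reassure me, since damaged tissue also soaks it up. I think there is a substantial risk of an ambiguous result, and a smaller but costly risk of choosing the wrong promoter.

I would take this on with two changes. First, add a mesophyll preparation free of both epidermal layers, such as isolated cells checked microscopically for purity and viability, and feed it label separately. Second, measure transcripts of your intended silencing target, such as lysine decarboxylase, in freshly frozen peels and clean mesophyll, so that failure to label after isolation is not mistaken for absence of the pathway. If labeling and expression point to the same tissue, I would be fairly confident in choosing its promoter.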